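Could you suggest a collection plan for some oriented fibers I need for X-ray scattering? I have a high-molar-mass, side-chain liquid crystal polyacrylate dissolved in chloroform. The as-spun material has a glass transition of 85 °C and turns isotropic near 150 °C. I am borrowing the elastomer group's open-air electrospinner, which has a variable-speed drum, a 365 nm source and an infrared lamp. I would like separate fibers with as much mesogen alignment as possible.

Use ordinary room-temperature collection, with both lamps off.

A warm drum is useful to consider for reactive oligomers whose glass transition lies below room temperature. Those land soft and depend on photocrosslinking, which oxygen slows. Holding the surface near 50 °C can then preserve shape and order, seemingly because the network forms sooner. Your material is a finished polymer that is glassy up to 85 °C. It sets as the solvent leaves, so there is no cure to accelerate.

First, adjust concentration, flow and voltage until the jet is steady and the fibers are free of beads. Next, raise the drum speed in stages until the fibers lie parallel without breaking. If they land wet, lower the flow or lengthen the flight path. Dry the mat well below its glass transition.

Finally, assess fiber shape by electron microscopy and mesogen orientation by polarized microscopy before taking the scattering patterns, since parallel fibers do not guarantee aligned mesogens. Skip any dichloromethane wash the elastomer group uses, as it would probably dissolve your uncrosslinked fibers.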